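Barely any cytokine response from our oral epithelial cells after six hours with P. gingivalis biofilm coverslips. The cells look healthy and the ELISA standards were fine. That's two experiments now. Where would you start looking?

I'd start with gingipains, the P. gingivalis proteases that degrade cytokines such as IL-8 and IL-6. Good standards won't reveal this.

1. Test for degradation by incubating a known amount of cytokine in co-culture supernatant and fresh medium for a few hours at 37°C. If it disappears from the supernatant, add TLCK (about 100 µM) at harvest. Preventing losses during culture takes gingipain inhibitors or a deficient mutant.
2. Check responsiveness with IL-1β at 10 ng/mL. If that fails, thaw fresh cells.
3. Check the dose by staining and plating spare coverslips after transfer, since these films detach easily. If they're sparse, try seeding at A600 0.01 alongside your usual density, as heavy inocula may attach poorly.
4. Measure mRNA at three to six hours and protein at 24, as six may be early.

If mRNA stays flat with working controls, the result may be real, since P. gingivalis also suppresses IL-8 transcription.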